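A neuroscientist sorting Pitx3-eGFP cells from mouse midbrain would naturally expect a tube of dopamine neurons. Yet the reporter also marks neurons largely lacking dopamine machinery, and their RNA distorts the pooled profile.

Likewise, a surface marker rule that yields glial progenitors from spinal cord yields mostly neurons from embryonic rat dorsal forebrain. Tighter gates don't help, because the neurons really have that profile. In each case the instrument correctly reports a marker that two populations share.

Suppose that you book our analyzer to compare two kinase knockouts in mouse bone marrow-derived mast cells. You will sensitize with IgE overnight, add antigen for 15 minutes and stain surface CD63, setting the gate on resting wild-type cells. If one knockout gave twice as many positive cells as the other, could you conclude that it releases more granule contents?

That inference assigns all of a signal to one origin, crediting it with whatever the others contribute. Secretory granules are your wanted population, and any other CD63-bearing vesicles are your contaminating neurons. A knockout that secretes nothing could appear partly competent. Because both sources sit within one cell, further cell purification cannot help.

In HoxB8-derived neutrophils, interrupting one pathway can stop myeloperoxidase release while merely halving CD63, probably for this reason, whereas interrupting another affects both alike. Kinase loss can also reduce CD63 at rest. Neither finding establishes what your mast cells will do.

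Before ranking the lines, we recommend measuring cargo. Prepare wells with and without antigen for every genotype, assay β-hexosaminidase in supernatants and lysates, and bring us matched cells for CD63 and viability. Subtract each line's own baseline in three or more independent experiments. If the readouts disagree, base your claim on the percentage of enzyme released.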